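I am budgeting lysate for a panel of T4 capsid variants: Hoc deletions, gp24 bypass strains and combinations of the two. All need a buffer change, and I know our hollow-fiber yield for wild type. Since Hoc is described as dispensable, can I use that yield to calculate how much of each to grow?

That calculation could badly overestimate your supply of strains missing both gp24 and Hoc. Although Hoc hardly affects heat or pH tolerance, this combination can lose infectivity under pumped flow. Plan on low-pressure size exclusion for those strains, pooling the void peak and allowing for dilution. The sparse evidence offers no standard correction factor. If you need filtration, first run small portions beside wild type, more than once, under production conditions. Budget from each strain's own recovery, which is total PFU out divided by total PFU in, each being titer times volume.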